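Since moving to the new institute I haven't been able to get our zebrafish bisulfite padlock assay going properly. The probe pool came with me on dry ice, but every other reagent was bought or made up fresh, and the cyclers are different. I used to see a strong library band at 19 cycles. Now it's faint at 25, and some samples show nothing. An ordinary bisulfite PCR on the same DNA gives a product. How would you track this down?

My first suspect is the gap fill and ligation mix, since your bisulfite PCR shows the DNA is amplifiable but tests none of the capture chemistry. Compare exact product names and units with your old protocol. The polymerase must read through uracil, leave the ligation arm intact and be active, which a hot start version may not be. Ampligase needs NAD, so use fresh buffer and NAD, and recheck the dNTP dilution. Some Stoffel and Ampligase fills use nanomolar dNTPs and can capture worse with more. This varies between protocols, so if in doubt, test tenfold either side of your old concentration. If you phosphorylate the probes yourself, check that the kinase buffer contains ATP.

Next comes the cycler. Evaporation during long hybridization would explain the dropouts, so run water overnight in your usual tubes and check the volume. Confirm the lid and ramp settings, and try capture 3 °C cooler.

To separate these quickly, amplify an old capture reaction, if you have one, or a diluted old library. Failure points to the final PCR reagents. Alongside, capture a synthetic target for one probe, with and without exonucleases, include a no-ligase control, and read out by qPCR. Little signal above that control either way implicates capture, while a loss only after digestion suggests unsealed products or nuclease contamination. If the synthetic target works, measure your converted DNA recovery, because PCR tolerates far less input.

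Failing that, borrow working reagents from your old lab and swap yours in individually before replacing the pool.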